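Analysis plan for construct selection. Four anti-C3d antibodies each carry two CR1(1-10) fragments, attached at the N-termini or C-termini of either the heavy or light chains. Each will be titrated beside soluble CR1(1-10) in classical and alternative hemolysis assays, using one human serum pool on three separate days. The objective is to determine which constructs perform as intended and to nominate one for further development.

Because every candidate is bivalent, alternative-pathway potency may far exceed domain count, probably through paired binding to C3b. A universal twofold benchmark would therefore flatter weak designs. We will calculate R = IC50(monomer) / IC50(fusion) from same-plate curves, using moles of intact protein and matched serum dilution, and rank each pathway separately. For the heavy-chain C-terminal format, the expected leader, we anticipate about 6 to 12 in alternative assays and two in classical assays. These guides come from one protein family, so selection will rest on our measured ratios.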